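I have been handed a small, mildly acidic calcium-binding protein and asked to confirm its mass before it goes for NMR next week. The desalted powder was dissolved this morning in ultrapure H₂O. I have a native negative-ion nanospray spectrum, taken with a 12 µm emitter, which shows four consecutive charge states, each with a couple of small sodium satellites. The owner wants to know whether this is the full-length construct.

Negative mode, a wide tip and an NMR project make me check the solvent. D₂O can nearly erase protein signals under these conditions, apparently by spreading them over many sodium adducts, while sparing RNA. With a deuterated sample, I would run a matched H₂O aliquot and try a 1 µm tip or ammonium acetate.

This powder went into ordinary water, though, so I can proceed as usual. I will assign the charges, calculate M = z(m/z + 1.0073) for each sodium-free peak, and compare the average with the construct's expected mass.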